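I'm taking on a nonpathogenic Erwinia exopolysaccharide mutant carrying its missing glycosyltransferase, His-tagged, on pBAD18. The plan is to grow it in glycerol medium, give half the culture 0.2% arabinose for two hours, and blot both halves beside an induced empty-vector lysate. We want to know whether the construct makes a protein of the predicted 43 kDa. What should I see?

The uninduced half looks like one of those negatives that aren't really negative. A repressed promoter on many plasmid copies can still turn out useful amounts of enzyme. In a complementation test, that leak can restore exopolysaccharide while standard induction suppresses it, so a good gene appears to fail.

For that to mislead me, though, my conclusion would have to rest on polysaccharide yield, or on the uninduced cells having no enzyme. I'm only asking about the size of a band, and the empty-vector lane establishes which band is ours. Both effects could occur without changing that answer.

If the construct is sound, I expect a band near 43 kDa after induction, perhaps a faint one without, and none with empty vector. I'll induce at 0.2% and run the blot as planned.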